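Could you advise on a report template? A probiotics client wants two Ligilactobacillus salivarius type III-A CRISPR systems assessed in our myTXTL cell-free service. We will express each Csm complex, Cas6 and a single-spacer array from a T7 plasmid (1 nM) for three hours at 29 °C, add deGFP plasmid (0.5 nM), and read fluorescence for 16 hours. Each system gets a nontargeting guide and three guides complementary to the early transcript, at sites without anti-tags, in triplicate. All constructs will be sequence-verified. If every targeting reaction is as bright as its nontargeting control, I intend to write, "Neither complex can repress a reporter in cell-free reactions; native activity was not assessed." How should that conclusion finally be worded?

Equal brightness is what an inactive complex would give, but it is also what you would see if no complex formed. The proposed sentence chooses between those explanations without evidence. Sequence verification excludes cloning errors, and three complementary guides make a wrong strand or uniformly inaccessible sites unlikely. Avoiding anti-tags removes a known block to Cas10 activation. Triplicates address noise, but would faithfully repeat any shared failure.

What if the shared failure lay in the protocol itself? Your sentence covers cell-free reactions generally, but you will have tried just one order of addition, with the reporter arriving three hours late. Bright controls show that the extract still makes deGFP by then. They do not show that it still supports repression.

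The natural assumption is that extra assembly time can only help, as it does for Cascade, and first principles give no clear warning otherwise. It took experiments with Csm to show that pre-expression can erase repression by complexes that work when everything starts together. Nobody has established why, and the observation rests on few systems. It is nevertheless cheap to test with your existing plasmids, and repression without the delay would also settle whether complexes can form.

If the result is flat, repeat with the Csm and deGFP plasmids combined at time zero before calling either system inactive. Until then, write: "Results are inconclusive: no repression was seen after three hours of pre-expression, a format that can hide Csm activity. Native activity was not assessed."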